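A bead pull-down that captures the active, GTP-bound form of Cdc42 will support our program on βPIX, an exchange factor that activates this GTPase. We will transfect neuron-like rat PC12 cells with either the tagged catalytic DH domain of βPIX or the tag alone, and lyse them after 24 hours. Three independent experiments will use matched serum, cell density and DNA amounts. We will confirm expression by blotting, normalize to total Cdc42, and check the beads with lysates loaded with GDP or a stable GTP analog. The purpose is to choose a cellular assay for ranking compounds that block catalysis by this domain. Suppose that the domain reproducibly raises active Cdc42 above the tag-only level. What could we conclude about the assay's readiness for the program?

A reproducible rise would show that expressing the domain increases recoverable active Cdc42. Could that be a measurement artifact? Normalizing to total Cdc42 handles changes in abundance, matched serum and density limit differences in background stimulation, and the nucleotide-loaded lysates show that the beads distinguish the two states. GTP hydrolysis during handling would tend to shrink the signal. I would accept the rise as real.

Ranking catalytic inhibitors, though, requires that the rise come from exchange performed by this domain. The isolated βPIX DH domain is a weak exchange factor, and here it lacks the neighboring regions that normally position and regulate it. Meanwhile, active Cdc42 reflects a balance among many exchange factors, inactivating proteins and binding partners. Over 24 hours, an abundant fragment could shift that balance by occupying a regulator, shielding active Cdc42 or stressing the cell. The tag alone reproduces none of the domain's binding surfaces, so it cannot distinguish these routes from catalysis. An expression blot and further repeats cannot either.

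Would that ambiguity change a ranking? If most of the increase were indirect, a perfect catalytic blocker could leave it almost untouched, while a compound acting on an endogenous pathway could look excellent. The program could then discard the very chemistry it wants. Weak catalysis might still suffice at high expression, but that needs demonstrating.

I also consider the modest precision of pull-down blots. That would blur compounds of similar potency, but dose series and replication can separate large differences. It matters much less than whether the signal reports the right reaction.

On this result alone, I am confident the assay is not yet validated for ranking compounds, although I am unsure how much of the rise would prove noncatalytic. I would compare the domain with a folded, exchange-defective point mutant expressed at the same level, and adopt the assay only if that mutant falls to near the tag-only baseline, leaving a gap well beyond experimental scatter.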